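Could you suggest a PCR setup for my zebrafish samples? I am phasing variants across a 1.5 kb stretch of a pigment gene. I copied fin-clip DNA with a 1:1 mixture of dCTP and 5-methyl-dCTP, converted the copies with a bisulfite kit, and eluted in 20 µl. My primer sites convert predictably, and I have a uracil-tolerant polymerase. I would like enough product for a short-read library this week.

Most people would start with ordinary dNTPs, and that is right here. Adding 5-methyl-dCTP to the PCR matters for templates of about 10 kb converted with TET2 and APOBEC, which can otherwise fail to amplify. Yours are 1.5 kb and bisulfite-treated, and no need for it has been shown in such material.

Use your polymerase with 200 µM of each standard dNTP and 0.3 µM of each primer. Take the lowest cycle number that gives enough of the 1.5 kb band, clean it up, and make your library.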